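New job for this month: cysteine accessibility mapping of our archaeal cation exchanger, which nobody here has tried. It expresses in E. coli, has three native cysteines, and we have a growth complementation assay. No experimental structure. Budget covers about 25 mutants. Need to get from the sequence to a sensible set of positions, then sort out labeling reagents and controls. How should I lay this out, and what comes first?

Start by making the cysteine-free version and checking that it still complements, because everything else depends on it. Give it a C-terminal His tag, and replace each cysteine with serine or alanine, or whatever homologs use there. Make the three singles alongside the triple. If one cysteine proves essential, keep it, as it does no harm provided it doesn't label.

While those are being made, build an AlphaFold model and compare it with a homolog alignment and a DeepTMHMM prediction. A predictor's general accuracy may or may not hold for your family, so if they disagree, check it and one or two others on a related exchanger of known structure, and put cysteines on either side of any disputed helix.

The first four constructs leave about 21 mutants to choose. I'd put eight in loops and termini to establish topology, ten along the helices lining the predicted ion pathway, and three at buried or lipid-facing sites as negatives. Avoid conserved glycines, prolines and the likely ion-binding residues. If topology is your only question, move the pathway mutants into loops. Test each by complementation and Western blot, and interpret only those that work.

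For labeling, I'd use blocking followed by a gel shift. Split washed cells into untreated, MTSES and NEM samples. MTSES is membrane impermeant and blocks periplasmic cysteines, while NEM crosses the membrane and blocks water-exposed ones on both sides. Start with about 5 mM of each for 20 minutes at room temperature and pH 7. Wash thoroughly, solubilize in SDS without boiling, label the remaining thiols with 2 to 5 mM of 5 kDa PEG-maleimide, and blot for the tag. Protection by both reagents means periplasmic, by NEM alone suggests cytoplasmic or a narrow cavity, and by neither means buried. If the shifts are smeary, use fluorescein maleimide and a nickel pulldown instead.

Include the cysteine-free protein in every run, along with one clearly exposed site on each side. The cytoplasmic one reveals MTSES leakage, and the unblocked sample shows that each cysteine can be labeled at all. Dissolve MTSES just before use, and keep reducing agents out until labeling is finished, since they reverse its block. Get those controls working before ordering the rest.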